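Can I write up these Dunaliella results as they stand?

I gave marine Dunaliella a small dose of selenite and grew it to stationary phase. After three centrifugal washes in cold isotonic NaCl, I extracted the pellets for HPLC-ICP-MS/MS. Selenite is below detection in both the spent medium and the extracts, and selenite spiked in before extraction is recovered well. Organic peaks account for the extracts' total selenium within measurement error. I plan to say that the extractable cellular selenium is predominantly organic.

Yes, that statement follows from your measurements.

The usual concern with NaCl-washed marine algae is that selenite from the medium stays attached to the cells. It then turns up as a selenite peak in the extract and gets mistaken for an internal pool. Where such a peak needs interpreting, adding 25 mM phosphate to each of three washes helps remove the external contribution.

Your extracts have no detectable selenite, and the spike recovery shows that your procedure would have found it. There is therefore no inflated peak to correct. A clean rinse alone would have been weaker evidence, but you examined the extracts themselves. Growing another batch to wash differently would add nothing to this conclusion.

Calculate the organic share as the summed selenium in the organic peaks divided by total extract selenium. Give the variation among replicates, the selenite detection limit and the spike recovery. Report selenite as below that limit, and keep the word "extractable," since you have not characterized whatever stayed in the cell debris.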